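Chromosome spreads are used to judge whether a second mutation restores DNA repair in Arabidopsis. Chromosomes that look whole in the first meiotic division can fall apart in the second, probably because broken pieces stay tethered to their sister copies until these separate.

Fluorescent reporters are used to count cells corrected by gene editing. A reporter with its own promoter can glow in cells that make almost none of the corrective protein, possibly because that promoter suppresses the gene's own. Both methods award success before the last requirement has been met.

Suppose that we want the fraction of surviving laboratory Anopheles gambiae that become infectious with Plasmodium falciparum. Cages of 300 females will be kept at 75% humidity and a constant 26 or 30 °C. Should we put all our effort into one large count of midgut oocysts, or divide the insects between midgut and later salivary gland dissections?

An oocyst, like an unbroken-looking chromosome or a glowing cell, is evidence of progress so far. Any failure afterwards goes uncounted. Here sporozoites must still leave the oocyst and reach the glands, so midguts alone could make the hot cages seem more infectious than they are.

The size of that error is particular to this pairing. At moderate temperatures nearly every oocyst-positive mosquito becomes gland-positive, but conversion collapses above 28 °C, to about 14% at 30 °C, though that figure rests on limited evidence. An oocyst prevalence of 50% would then mean about 7% infectious.

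Divide the insects. At each temperature, count oocysts, then dissect 10–60 mosquitoes daily for sporozoites until prevalence levels off. Divide that plateau by oocyst prevalence, and report this conversion separately from establishment and development speed.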